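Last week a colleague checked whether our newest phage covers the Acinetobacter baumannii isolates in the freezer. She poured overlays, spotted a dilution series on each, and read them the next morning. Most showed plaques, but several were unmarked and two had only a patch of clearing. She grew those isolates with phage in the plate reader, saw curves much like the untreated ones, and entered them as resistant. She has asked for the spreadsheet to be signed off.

Passage the phage in broth with every isolate that lacked plaques, and titre it on a strain where it does plaque, before approving those entries. Lawns can miss hosts that support replication in liquid, and a phage can multiply without denting a growth curve, so her two assays could agree and both miss infection.

She should first confirm that her counting strain gives discrete plaques, since a negative means nothing otherwise. Next she should seed triplicate 6 ml LB cultures with overnight growth at 1:100 and about 10^4 PFU/ml of phage. These shake at 37°C for three days, with daily 1:100 transfers and a filtered sample titred each day. She needs known-host, phage-only and bacteria-only controls.

Two transfers reduce the input to roughly 1 PFU/ml, so a readily countable final titre with clean controls shows replication in liquid. A rise that comes late or in one culture could be a mutant and needs repeating from stock. Where phage is lost but flourishes on the known host, the entry should read "no infection detected".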